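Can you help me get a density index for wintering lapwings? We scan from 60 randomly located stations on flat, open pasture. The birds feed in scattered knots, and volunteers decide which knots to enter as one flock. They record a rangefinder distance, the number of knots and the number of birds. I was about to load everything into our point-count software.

The software would normally fit a detection curve to flocks, but volunteers may separate nearby knots and combine faraway ones. That mimics fading detection, so the correction invents birds, even allowing for flock size.

First total the knots and birds in each distance ring, divide by ring area, and plot them. If both remain level to radius w, use a fixed-radius count: D = N/(kπw²), for N birds within w over k station visits. Bootstrap stations to check the plateau. If they decline, shrink the radius or fit detection, preferably to individual knots.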